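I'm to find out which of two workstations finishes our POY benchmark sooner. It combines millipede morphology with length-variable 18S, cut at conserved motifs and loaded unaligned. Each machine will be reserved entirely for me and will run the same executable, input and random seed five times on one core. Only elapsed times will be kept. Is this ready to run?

Competing jobs are the obvious worry, but the reservations remove them.

More interesting is that the search can rearrange one dataset while fitting another. Given unaligned rRNA of unequal lengths, it can move bases toward the morphological tree and mask disagreement. If I wanted millipede relationships, I would fix the structurally secure sites and free only the ambiguous regions, helix by helix.

That distortion may well occur here, but it misleads only someone who interprets the tree or alignment. I am keeping times, and both machines face the same calculation, biased or otherwise. I'll run the benchmark as written and compare the median times.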